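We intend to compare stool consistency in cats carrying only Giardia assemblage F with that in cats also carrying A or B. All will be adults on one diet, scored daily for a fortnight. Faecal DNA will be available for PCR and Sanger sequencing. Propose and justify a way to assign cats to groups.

**Model answer.** One group is defined by what it lacks. Several tests establish absence no better than one if they all fail under the same circumstances. Thus calcium and its chemical relative strontium can both fail to open a mutant ion channel, while normally feeble cadmium succeeds, possibly because it binds differently.

Here, two PCRs favouring F would put co-infected cats in the F-only group, blurring any difference in symptoms.

Matching, clean 18S and β-giardin sequences are insufficient, because both often miss B, probably through amplification bias. Run the less productive glutamate dehydrogenase assay on every cat too. Treat F plus reliable A or B at any locus as a probable mixture. Admit cats to the F-only group only after successful assays able to reveal A and B in mixtures, and leave the remainder undetermined.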